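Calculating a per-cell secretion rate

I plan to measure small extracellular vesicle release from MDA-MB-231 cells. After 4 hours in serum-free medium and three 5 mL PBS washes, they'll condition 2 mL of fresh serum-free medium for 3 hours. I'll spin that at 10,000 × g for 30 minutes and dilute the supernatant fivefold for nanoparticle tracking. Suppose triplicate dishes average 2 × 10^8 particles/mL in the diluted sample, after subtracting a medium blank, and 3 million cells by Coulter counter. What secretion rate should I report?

Nanoparticle tracking counts light-scattering particles and sizes them by their Brownian motion, so it would also count lipoproteins of vesicle size. For very low density lipoprotein to matter here, it would have to come from leftover serum or from the cells. Four hours without serum and three washes should leave very little. Even if 0.1 mL remained each time, the washes alone would dilute it roughly 100,000-fold. These breast cancer cells are not a meaningful source either, since it is made mainly by the liver, and your blank accounts for particles in the fresh medium. No lipoprotein correction is needed.

The undiluted supernatant contains 5 × (2 × 10^8) = 1 × 10^9 particles/mL, so 2 mL holds 2 × 10^9 particles. Dividing by 3 million cells gives about 670 per cell over 3 hours.

Report a net release rate of **about 220 small vesicle-sized particles per cell per hour**, measured by nanoparticle tracking in the 10,000 × g supernatant, with the standard deviation across your three dishes.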